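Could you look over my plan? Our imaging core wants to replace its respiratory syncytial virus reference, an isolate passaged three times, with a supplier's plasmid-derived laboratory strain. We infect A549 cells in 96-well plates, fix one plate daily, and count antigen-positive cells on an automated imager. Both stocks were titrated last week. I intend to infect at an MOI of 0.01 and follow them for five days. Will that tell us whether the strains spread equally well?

It could mislead you, because your stocks have different histories. Passage can accumulate defective interfering particles, which titration misses. They compete with intact virus and can induce interferon, so your imager may record poor spread from a perfectly fit strain. An MOI of 0.01 is not reliably low enough to prevent this. Here is what I would do.

1. Run both viruses at 0.001, 0.01 and 0.1 on one batch of cells, with at least three wells per virus, dose and day. Record now that 0.001 is the primary comparison. If space runs short, drop the middle dose.
2. Count a spare well and multiply by the MOI. With 30,000 cells, you need 30, 300 and 3,000 infectious units.
3. Check that every lowest-dose well becomes infected. If some stay blank, raise that dose about threefold for both viruses.
4. Analyze log positive-cell counts over time for a strain-by-dose interaction. Account for plate effects, and for repeated sampling if you switch to live imaging.
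5. Overlay each virus's three curves. Extra inoculum should bring the peak earlier, so be wary if it lowers the peak.

An isolate that keeps pace at 0.001 but flattens and falls behind at higher doses probably has a stock problem. A gap at every dose, before the plateau, supports a strain difference. A gap only at 0.001 may be a real difference in spread that larger inocula conceal.

If interference looks likely, compare genome copies per infectious unit or assay defective genomes. Then repeat 0.001 and 0.1 with an independent, plaque-purified stock of the isolate. If the deficit goes away, the old preparation was probably responsible.

The evidence for these particular doses is thin, and the threshold varies with virus and stock. Let your own series show whether 0.001 is low enough.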